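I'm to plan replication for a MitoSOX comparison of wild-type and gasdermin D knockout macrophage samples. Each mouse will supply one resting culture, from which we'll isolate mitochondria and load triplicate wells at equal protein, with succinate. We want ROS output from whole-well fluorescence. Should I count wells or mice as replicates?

Replication won't help if one group selectively loses its signal, since injured cells would be overlooked every time. Inner ear hair cells given high-dose cisplatin escape counting that way when their marker fades. With these genotypes, pyroptotic rupture can hide higher wild-type ROS. Hence stimulated cells are compared with and without 5 mM glycine, which stops lysis but not pores, with matched lactate dehydrogenase release as the check.

That distortion needs cells that can burst unequally. My wells contain equal amounts of isolated mitochondria, from cultures never triggered to die, so glycine is unnecessary. I'll read them as usual, average each triplicate, and count mice as the replicates.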